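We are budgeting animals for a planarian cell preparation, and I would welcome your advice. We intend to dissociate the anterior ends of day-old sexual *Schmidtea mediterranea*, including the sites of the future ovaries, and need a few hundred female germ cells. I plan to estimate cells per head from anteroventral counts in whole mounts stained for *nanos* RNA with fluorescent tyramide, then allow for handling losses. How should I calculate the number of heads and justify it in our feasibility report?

The figure to get right is cells per head. At one day, only about 40% of anteroventral *nanos* cells also show *piwi-1*, a transcript of germ cells and neoblasts. Chances are that the rest are not the cells you want. A budget built on *nanos* alone would supply less than half your target in double positives.

1. Stain several day-old hatchlings for both transcripts using your own protocol.

2. Acquire confocal stacks and make sure that neoblasts at the same depth have strong *piwi-1*. A weak stain would make your heads look poorer than they are.

3. Score the two channels separately and record double-positive and *nanos*-only cells per head. Do not use the germline marker *klf4l* as a shortcut or an extra filter, because it picks up only a little over half of the female double positives.

4. If *nanos*-only cells are common, try the mean double-positive count, D, as your planning figure. For any heads counted with *nanos* alone, you can approximate D by multiplying by your measured coexpressing fraction.

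5. Estimate the recovered fraction, r, with a small practice dissociation. For a target of T cells, heads needed = T ÷ (D × r). Expect to need about 2.5 times as many as your original calculation would give.

Once you have those measurements, you could safely write: "Yield was projected from cells expressing both *nanos* and *piwi-1*. Cells with *nanos* signal alone, which are probably not germline, are listed separately as unidentified."

It would go too far to write "contaminating neurons were excluded" or "all female germ cells were counted." Neurons are one possibility, nonspecific signal is another, and some excluded cells could be germ cells with very little *piwi-1*.

Run the double stain before committing animals, and size the collection from the double-positive figure.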